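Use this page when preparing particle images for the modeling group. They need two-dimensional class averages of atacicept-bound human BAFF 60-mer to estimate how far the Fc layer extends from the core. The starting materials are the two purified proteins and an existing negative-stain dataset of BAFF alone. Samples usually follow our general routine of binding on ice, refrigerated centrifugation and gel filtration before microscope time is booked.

The general routine can leave you with nothing to average, because this complex precipitates in the cold and gets thrown away. Warming recovers it.

1. Combine BAFF at about 3 mg/ml with atacicept at about 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. Other buffers and ratios remain unproven.
2. Verify that an iced drop clears at room temperature, since appearance alone cannot distinguish reversible precipitation from permanent crosslinking.
3. Ice the remainder for an hour and spin briefly at 4°C. Save the pellet, which contains your particles, and test the liquid for leftover BAFF.
4. Dissolve the pellet in that buffer and run Superdex 200 Increase, all at room temperature. Never chill the fractions, because the precipitate returns.
5. Confirm both proteins in the early peak on a gel, then stain at 20 µg/ml with 2% uranyl formate.
6. Pick isolated particles for averaging, since clumps would exaggerate the Fc layer. Expect diameters of roughly 340 Å when coated and 220 Å when bare.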